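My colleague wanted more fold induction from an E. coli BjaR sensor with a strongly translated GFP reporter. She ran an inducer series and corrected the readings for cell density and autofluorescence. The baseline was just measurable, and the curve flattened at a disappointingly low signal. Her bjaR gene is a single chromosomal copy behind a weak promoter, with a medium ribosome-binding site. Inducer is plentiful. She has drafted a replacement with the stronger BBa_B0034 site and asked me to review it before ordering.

Her proposal is reasonable, and she should order it. The case for doing the opposite arises when a LuxR-type activator is made from a strong promoter on a high-copy plasmid. It can then be so abundant that it drives leak and depresses induced output. Cutting translation a hundredfold or more can improve both, at the price of needing more inducer.

Her activator comes from one gene copy with a weak promoter, so that source of excess is absent. Too little BjaR is a plausible explanation for the low plateau, and weakening translation would probably lower it further.

She should install BBa_B0034 in front of bjaR, leave the reporter unchanged, and run full dose responses for the old and new strains together. Hill fits to corrected fluorescence per optical density will give each baseline, plateau and half-maximal concentration. She can then keep the strain with the better induced-to-uninduced ratio at her working dose. Because her baseline is faint, she should include replicate nonfluorescent controls so that subtraction noise does not decide the winner.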